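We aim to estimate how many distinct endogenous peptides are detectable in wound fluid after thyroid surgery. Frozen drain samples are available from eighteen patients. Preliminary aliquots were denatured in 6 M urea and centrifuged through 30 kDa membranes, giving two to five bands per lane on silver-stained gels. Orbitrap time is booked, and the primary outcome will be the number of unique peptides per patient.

Counting peptides in the preliminary filtrates would probably underestimate richness and attribute an extraction loss to the wounds. Urea alone recovers peptides poorly, and the deficit persists in mass spectrometry.

We will therefore first re-extract one sample with no additive, with 0.05% RapiGest, and with 0.1% trifluoroacetic acid, at final concentrations. Each preparation will contain 100 µL of fluid and 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. It will stand for 30 minutes at room temperature before filtration at 14,000 g for 30 minutes, followed by a pooled 100 µL wash.

More bands with an additive will be taken as evidence of limiting extraction. Undigested filtrates will undergo LC-MS/MS and a nonspecific search at a 1% false discovery rate. Because prior evidence is slight, our own unique peptide counts will determine the cohort buffer. Protein counts can obscure differences and will not guide this choice.

Preparations and injections will be replicated. Outcomes will be reported as identifications, with no claim about absolute recovery, and preliminary gels will be labelled as urea-only recovery.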